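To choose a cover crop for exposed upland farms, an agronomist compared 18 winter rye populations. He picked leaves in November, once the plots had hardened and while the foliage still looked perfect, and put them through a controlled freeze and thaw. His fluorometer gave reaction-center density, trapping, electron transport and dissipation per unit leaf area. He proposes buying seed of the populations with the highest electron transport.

The November picking preceded any sustained frost. In wheat and triticale, such early leaves predict survival poorly, whereas intact leaves gathered near winter's end do better. Rye may behave similarly, but he should verify that against regrowth of frozen plants.

Before ordering, he should remeasure unblemished leaves after weeks of frost, ahead of spring growth. He can screen that run immediately by correlating population means: reaction-center density, trapping and electron transport should all fall as dissipation rises. If any does not, he should postpone ranking and collect again.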